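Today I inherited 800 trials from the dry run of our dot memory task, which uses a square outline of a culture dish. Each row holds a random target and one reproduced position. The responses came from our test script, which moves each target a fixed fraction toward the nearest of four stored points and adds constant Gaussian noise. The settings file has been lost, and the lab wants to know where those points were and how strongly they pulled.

The script contains exactly four point attractors, so the count is already known. With human responses I would distrust a four-prototype fit. People can have additional, elongated regions of attraction near edges and vertices, and I would pass responses from person to person to estimate the whole density. Here the prototype model is the very process that generated the rows, and chains would have no hidden structure to uncover.

I'll fit it directly: r = (1 − w)x + wp + noise, where x is the target, r the response, p the nearest stored point and w the pull. The unknowns are eight coordinates and one weight. Because the noise is constant and Gaussian, I'll minimize the summed squared distances between predicted and recorded responses, using several starting configurations to avoid a poor local minimum.

Then I'll plot residuals against target position to catch coding mistakes, and bootstrap the rows for intervals. The lab gets four locations and a weight, with a note that the count comes from the script.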